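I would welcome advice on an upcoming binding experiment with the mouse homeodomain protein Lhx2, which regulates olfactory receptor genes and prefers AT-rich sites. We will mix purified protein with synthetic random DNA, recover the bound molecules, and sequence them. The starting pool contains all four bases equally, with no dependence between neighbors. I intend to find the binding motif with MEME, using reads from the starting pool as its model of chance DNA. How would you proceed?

A motif finder judges sites against a background, meaning the DNA it expects by chance, so that choice can change its answer. In AT-rich mouse olfactory receptor promoters, MEME fails to find the real homeodomain motif when the background comes from surrounding sequence, whereas a genome-wide promoter background yields homeodomain-like motifs. Work on those promoters calls for searching under both.

You have a relevant protein, but your background is an evenly mixed synthetic pool. It has no AT-rich surroundings built into it, and it is the very population from which the protein will select. Departures from it are what your experiment is meant to measure. Mouse promoter frequencies would describe DNA that never enters your tube.

Trim the constant primer regions from both sets of reads and build the background from the starting pool. Run MEME on the bound sequences, allowing sites on either strand. Use that single background, as you intended.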